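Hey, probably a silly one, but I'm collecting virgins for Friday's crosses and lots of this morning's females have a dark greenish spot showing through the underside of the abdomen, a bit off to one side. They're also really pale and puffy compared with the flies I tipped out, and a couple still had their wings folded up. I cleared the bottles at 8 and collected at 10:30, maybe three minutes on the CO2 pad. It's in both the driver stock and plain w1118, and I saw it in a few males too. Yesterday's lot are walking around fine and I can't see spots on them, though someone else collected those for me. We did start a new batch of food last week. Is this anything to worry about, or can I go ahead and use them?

Go ahead and use them, as those are just what you want virgins to look like. The spot is the meconium, waste left in the gut from pupal development, which both sexes pass within the first several hours of adult life. That's why yesterday's flies no longer have it. The pale, puffy bodies and folded wings also mean they've only just emerged, so there's no reason to suspect the food, and three minutes of CO2 is fine.

Your timing is safe too. Females generally won't mate for about eight hours after emerging at 25°C, or about sixteen at 18°C. If you need more, collect again within eight hours of clearing, then keep the bottles at 18°C overnight and collect first thing. Check for adults stuck to the food or walls whenever you clear.

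Young males are pale enough to pass for females, so sort by the genitalia or the sex combs on the front legs. Flies gassed before their wings expand sometimes stay crumpled but still mate, which mainly matters if you're scoring Curly.

Keep the females at 10 to 20 per vial until Friday, laying the vials on their sides until they wake. Before crossing, look for larvae and discard any vial that has them. Eggs alone are fine, because virgins lay unfertilized ones.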